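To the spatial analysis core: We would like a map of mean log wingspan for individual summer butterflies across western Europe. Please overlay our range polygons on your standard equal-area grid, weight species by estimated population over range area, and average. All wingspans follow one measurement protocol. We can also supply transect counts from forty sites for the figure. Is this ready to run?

Reply: Inconsistent trait measurements would be the usual concern, but your single protocol answers that.

The averaging step, however, relies on continental estimates to describe local mixtures. Unless what is plentiful differs consistently from what is scarce, there is little for weights to fix, and uncertain ones mainly disturb the answer.

A small butterfly with dense but scattered colonies could drag down your mean across its whole range, suggesting small-winged communities where none exist. In winter birds, equal species weights generally match abundance-weighted counts as well or better, probably for this sort of reason. We can only suspect it in butterflies.

Before the full run, please let us add an equal-weight version and use your transects as a test. We will check within sites whether log abundance follows log wingspan, calculate site means weighted by effort-corrected counts, and regress both maps on those means with identical species. You will receive R² and slope for each, and we will use the simple species mean unless population weighting validates better.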